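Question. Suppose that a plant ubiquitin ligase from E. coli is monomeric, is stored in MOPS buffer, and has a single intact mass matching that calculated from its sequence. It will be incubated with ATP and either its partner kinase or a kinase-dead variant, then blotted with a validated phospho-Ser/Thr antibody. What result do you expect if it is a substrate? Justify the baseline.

Model answer. The design adds a modification to protein made in a host capable of similar chemistry. Where the source has got there first, the control reads high and the addition seems weak. Ligases from E. coli can apparently be phosphorylated enough to be active, which ordinarily calls for comparing untreated, phosphatase-treated and rephosphorylated samples.

For that to matter, however, phosphate must be present on the purified protein. Each group would add about 80 Da, and this preparation has only the calculated mass. It is therefore a valid unmodified baseline and should be used as it is. After an hour at 30°C with 0.2 mM ATP, expect a phospho-signal at the ligase's position with active kinase and only background with the dead variant, at equal ligase loading.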